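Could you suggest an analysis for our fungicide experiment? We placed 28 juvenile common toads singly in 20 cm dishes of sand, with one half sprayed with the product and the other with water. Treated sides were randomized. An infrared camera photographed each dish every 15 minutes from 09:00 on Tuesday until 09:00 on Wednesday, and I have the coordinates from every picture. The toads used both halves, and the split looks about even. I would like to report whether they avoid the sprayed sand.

You can go ahead with the ordinary comparison against 50%. An even split is misleading when it comes from only the first hour or so, because toads may not yet have moved or chosen where to rest. Such a result, including its confidence interval, leaves room for strong avoidance later. Your photographs cover a whole day and night, so that concern does not apply. The 15-minute spacing is also fine, since scoring frequency has little influence on mean occupancy.

1. Label each position as treated, clean or boundary. Use a 2.5 cm strip along the midline as the boundary, and leave those positions out.

2. Calculate each toad's occupancy as 100 × treated positions / (treated positions + clean positions). This gives you 28 values. The toad is the replicate, because successive pictures of one animal are not independent.

3. Compare those values with 50% using a Wilcoxon signed-rank test. With a single product, you need no correction across products.

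4. Report the median and a 95% confidence interval, which you can obtain by bootstrapping the toads. Show the individual values too, as animals often differ widely.

5. Make the routine plots of hourly and cumulative occupancy, to confirm that the estimate has levelled off. Mention that the animals visited both halves.

If the test is not significant and the interval sits closely around 50%, write that no avoidance was detected over 24 hours and that the data argue against strong avoidance over that period. If the interval is wide, say that the estimate is imprecise. In either case, it describes the full day that you observed.

Keep the conclusion to this species on sprayed sand, since behaviour on natural soil may differ. Nothing you describe calls for a repeat experiment, so you can analyse the pictures you have and write up the result.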